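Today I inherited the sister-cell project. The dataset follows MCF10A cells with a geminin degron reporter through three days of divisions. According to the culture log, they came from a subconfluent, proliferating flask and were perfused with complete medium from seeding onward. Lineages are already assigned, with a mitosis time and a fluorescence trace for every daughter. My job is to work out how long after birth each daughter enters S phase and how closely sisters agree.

I need to decide whether the reporter's rise can stand for the start of replication. Strictly, it shows APC/C-Cdh1 inactivation. That distinction affects timing when MCF10A cells are making their first cycle after mitogen starvation, since EdU then becomes detectable around an hour after the rise. The log settles it for me. These cells were proliferating beforehand and had complete medium the whole time, so the ordinary reading applies and I will add no offset.

I will find the bend in each trace with F(t) = a + b·t + c·max(0, t − t0), fitted locally and with identical settings for all daughters. Age at entry is t0 minus the time of the mother's division. Then I will plot sister against sister and summarize the absolute differences within pairs.

Daughters that leave the field or reach the last frame without a rise will be flagged as having no observed entry, so that slow cells don't silently vanish from the summary. I can do all of this with the movies I have.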